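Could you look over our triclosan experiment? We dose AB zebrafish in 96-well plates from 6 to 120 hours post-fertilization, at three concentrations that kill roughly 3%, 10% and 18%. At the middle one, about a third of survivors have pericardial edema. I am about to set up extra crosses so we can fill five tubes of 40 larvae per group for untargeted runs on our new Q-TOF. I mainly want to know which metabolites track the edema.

A single larva at that age can provide as many quality-filtered features as ten on a sensitive Q-TOF. Tubes of 40 may add no coverage, and they would dilute your edematous larvae with siblings whose profiles could be close to controls.

Hold off on the crosses and run one, two and ten larvae per tube. This has not worked equally well everywhere, so confirm that singles retain your filtered features and key metabolites.

If they do, plate about 16 embryos per concentration, plus same-clutch vehicle controls. Grade edema, freeze every survivor in its own tube, and choose 8–12 per group, with and without swelling. After freeze-drying, bead-mill each in 500 µL of 80% isopropanol and centrifuge.

Your only pool should be spare controls at one larva equivalent, run repeatedly with blanks and a dilution series for filtering. Scale to that reference's batch median, then to the sibling control median.

Compare swollen and normal-looking larvae within each concentration. The differences will track edema, though they could be causes or consequences.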